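Anyone using a virus that turns cells green would expect a dark cell to be uninfected. Yet when the virus fuses and kills its hosts, they lose their glow, and some linger on the dish as clumps of nuclei. Counting green overlooks the worst cases. Any label that depends on a cell's condition can fail this way.

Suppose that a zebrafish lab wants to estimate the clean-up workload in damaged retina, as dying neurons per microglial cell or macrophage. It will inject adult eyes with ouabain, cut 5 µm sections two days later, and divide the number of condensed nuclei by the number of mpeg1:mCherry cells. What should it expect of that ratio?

The red reporter corresponds to the green virus, and the lesion to the infection. Unlit cells will vanish from the denominator, so expect too high a workload, suggesting a few overwhelmed scavengers. These dark cells needn't be dying, though. They may be newcomers slow to light up, or activated cells that have turned the reporter down.

Although mpeg1:mCherry marks essentially every leukocyte in healthy retina, it misses many apparent macrophages at this stage. The lab should divide by all cells with an intact nucleus and staining for L-plastin, a general leukocyte protein, red or otherwise. On neighbouring sections, Mpx staining should show few neutrophils, and the routine tissue stain H&E should show mostly macrophages.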